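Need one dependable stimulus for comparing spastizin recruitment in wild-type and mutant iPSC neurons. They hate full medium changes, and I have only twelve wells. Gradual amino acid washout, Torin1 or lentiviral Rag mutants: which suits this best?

Use gradual amino acid washout. Starvation promotes lysosomal spastizin recruitment, whereas Torin1, though easier to add, can push it below the fed baseline within an hour. Starvation releases mTORC1 from lysosomes, while Torin1 traps it there, where it may exclude spastizin. Neurons may differ from cell lines, so check the response in your first wild-type pair.

Repeated exchanges stress neurons and leave residual amino acids, so be gentle and consistent. Try five half-volume exchanges with warm, osmolality-matched amino acid-free medium, leaving about 3%, then wait one hour. Handle fed controls identically with amino acids present.

Split the twelve wells into two genotypes, fed or starved, in triplicate, ideally across three differentiations. Co-stain spastizin and LAMP1, and add mTOR to confirm that it leaves lysosomes, which phospho-S6 can't tell you. If it stays, extend the washout. Measure lysosomal enrichment over nearby cytoplasm in 20 to 30 somata per well, then compare the response between genotypes using well means.

Validate spastizin detection in a spare cell line first, because endogenous signal is faint. Check total signal in the mutant too, since less protein can masquerade as failed recruitment.

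Rag mutants, particularly GDP-locked RagC, suit a fallback or mechanistic follow-up, once you have wells to spare for titrating virus.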